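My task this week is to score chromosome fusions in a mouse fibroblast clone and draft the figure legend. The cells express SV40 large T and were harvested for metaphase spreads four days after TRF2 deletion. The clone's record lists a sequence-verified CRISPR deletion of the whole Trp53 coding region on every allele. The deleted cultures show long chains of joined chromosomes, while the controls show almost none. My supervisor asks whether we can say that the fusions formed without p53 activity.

The essential step is to establish why p53 would be inactive, and the clone's record settles that: the coding region is gone from every allele. No amount of telomere damage can activate a protein that the cells cannot make.

If large T were our only ground for the claim, I would hold off. Mouse fibroblasts immortalized that way retain p53, and prolonged uncapping can still switch on its targets and stop their growth. I would then have to examine Cdkn1a together with genes such as Mdm2 and Gdf15 before describing the pathway as inactive.

That concern does not apply to this clone, so I can get on with the scoring. I will blind the slides, count fused ends as a fraction of all chromosome ends, and compare deleted with undeleted cultures across independent inductions. The routine TRF2 blot will go beside the graph. My answer to my supervisor is yes, and the legend will say that the fusions formed in Trp53-null cells, so readers can see what the statement rests on.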